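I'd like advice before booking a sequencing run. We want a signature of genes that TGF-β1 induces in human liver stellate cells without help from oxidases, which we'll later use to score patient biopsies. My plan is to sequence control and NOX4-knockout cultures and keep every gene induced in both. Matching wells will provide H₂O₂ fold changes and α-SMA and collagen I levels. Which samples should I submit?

Submit samples depleted of both NOX4 and NOX1 as well. Your present filter finds genes that tolerate NOX4 loss, and those may still need an oxidase. In hTERT-HSC and LX2, NOX1 preserves α-SMA and collagen I induction when NOX4 is depleted. Such genes would enter your signature under the wrong label, and every biopsy score would inherit the error.

This behaviour isn't consistent across labs, and two markers can't speak for the whole transcriptome, so build the check into the sample preparation.

First, examine the oxidases and their partners, p22phox among them, by RT-qPCR and immunoblot. Go by presence, since NOX1 needs no upregulation to sustain the response and a differential-expression filter would miss it.

Next, transiently transfect both genotypes with scrambled siRNA or siRNA against NOX1, adding any other detectable candidate. Verify protein depletion, and treat with vehicle or 2 ng/mL TGF-β1. Collect Amplex Red readings at 24 hours, then markers and RNA at 48 hours.

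Replace the peroxide fold changes with absolute rates, calculated as H₂O₂ / (mg protein × hours). In pooled edited hTERT-HSC, the TGF-β rise is gone but basal peroxide is elevated, so a ratio near one cannot certify a sample as low in peroxide. If rates remain high after both depletions, look for another source before sequencing.

You may also screen with 2.5 µM diphenyleneiodonium while monitoring viability. Don't define the signature from it, because it inhibits other flavoproteins.

Finally, validate the key genes using single and combined knockdowns in unedited cells and a second line. Classify those impaired only by the combination as redundantly supported by the two oxidases. Admit a gene to your candidate signature only if it remains inducible in doubly depleted cells with low measured peroxide.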